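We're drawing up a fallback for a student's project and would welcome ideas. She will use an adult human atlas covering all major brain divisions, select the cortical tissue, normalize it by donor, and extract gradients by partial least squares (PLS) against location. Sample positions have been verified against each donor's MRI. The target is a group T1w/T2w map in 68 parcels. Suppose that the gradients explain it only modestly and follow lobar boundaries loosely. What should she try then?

People usually blame misplaced samples first, but your positions have been checked against the donors' own scans.

I would turn to how much variation the model is allowed to see. Removing very different observations feels like removing noise. Yet if their differences are arranged along the directions being sought, they probably supply much of the information about those directions.

PLS seeks covariance with location, and cortex offers it rather little contrast. Cortical gradients may be sections of developmental axes running through the other divisions, though that origin is an interpretation. Her selection could thus weaken both the myelin fit and the match to lobes, leaving her to conclude that expression says little about either.

Have her return to the full atlas and fit the PLS on cortex, subcortex, brainstem and cerebellum together. She must redo the donor correction on that combined set, because joining separately normalized structures would lose the differences between them. With standardized (|x|, y, z) as the response, cross-validation should favour about three components, running roughly rostral-caudal, dorsal-ventral and medial-lateral. She should select cortex only when interpolating the finished scores onto the surface. The gain is known from just one atlas and may partly come from extra samples, so she should keep her first model as the control and bootstrap the change in R².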